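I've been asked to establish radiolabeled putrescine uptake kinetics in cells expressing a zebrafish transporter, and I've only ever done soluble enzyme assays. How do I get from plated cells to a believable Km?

Treat each well as an enzyme reaction: measure initial rates across substrate concentrations, subtract matched empty-vector cells, and fit Michaelis-Menten. Washing is your quench, and the main job is finding the linear time window.

- Seed both lines in 24-well plates to reach about 80% confluence, using poly-D-lysine if they detach easily. Stable expression reduces scatter.
- Wash and equilibrate in serum-free HBSS with 10 to 20 mM HEPES, pH 7.4. Hold the temperature constant, using 28 °C for zebrafish physiology or 37 °C for comparison with mammalian transporters.
- Start uptake with 250 µL containing about 0.5 to 1 µCi/mL tritiated putrescine, adding unlabeled putrescine to set the total concentration. Carbon-14 also works, but its lower specific activity limits the low end.
- Pilot 1, 2, 5, 10 and 20 minutes at 0.1, 10 and 300 µM. Choose a time that is linear throughout, with under 10% of the label consumed.
- Run eight to ten concentrations in triplicate, eventually spanning about 0.1 to 10 times Km. Stagger starts by 20 to 30 seconds.
- Stop with three rapid ice-cold washes. Lyse in 200 µL of 0.1 M NaOH, reserve some for BCA, and neutralize a measured aliquot before scintillation counting to limit chemiluminescence.

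Count an aliquot of every dosing solution, because specific activity changes as you add unlabeled substrate. Use that to convert dpm to pmol/min/mg, correcting for the fraction of lysate counted. Subtract empty-vector rates at each concentration and fit by nonlinear regression. Wells kept on ice estimate surface binding.

I'd believe a curve that clearly saturates and gives a similar Km on three separate days. Report it as an apparent Km with a confidence interval, since whole-cell uptake can involve several steps. Vmax will vary with expression.

If endogenous uptake swamps your signal, check expression and localization, then try a transport-deficient host such as CHO-MG, or Xenopus oocytes for a plasma membrane carrier. Rehearse the washes without isotope first and check that the monolayer survives.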